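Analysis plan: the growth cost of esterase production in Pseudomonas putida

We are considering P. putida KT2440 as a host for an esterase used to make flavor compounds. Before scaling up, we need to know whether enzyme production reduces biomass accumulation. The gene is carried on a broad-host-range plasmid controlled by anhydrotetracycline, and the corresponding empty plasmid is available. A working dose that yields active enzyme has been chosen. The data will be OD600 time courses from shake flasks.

The first task is to find an induction point that does not disturb the empty-plasmid strain. Adding inducer at the start would give the longest curves, but in E. coli this can inhibit cells carrying an empty tet vector without affecting plasmid-free cells. Such inhibition inflates the apparent cost relative to uninduced cultures and can bury it relative to the vector control. Induction at OD600 0.5 can avoid the problem there, but the evidence is slim and may not extend to Pseudomonas.

Stage one will establish timing. Empty-plasmid cultures will receive the working dose or solvent at OD600 0.1, 0.25 and 0.5. We will select the earliest point giving superimposable curves. If all are affected, we will test later addition or a reduced dose, then confirm esterase production under that condition.

Stage two will measure the cost. At least three independent cultures per plasmid will begin at OD600 0.05 in inducer-free medium, accompanied by wild-type cells without antibiotic. At the selected density, each culture will be halved for treatment with inducer or solvent. Turbidity will be recorded at that moment and twice an hour for four hours, with samples diluted as needed for a linear response.

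The endpoint is fixed at two hours after treatment. Since growth may no longer be exponential, each half will be summarized as D = log2(endpoint OD / OD at treatment), and each culture as ΔD = D(induced) − D(uninduced). We will infer a production cost if ΔD is more negative with the esterase than with the empty plasmid, provided the control curves again agree.

Cells will be examined for filaments that could bias turbidity. Any inhibition seen with a large fusion partner will be rechecked using a short tag. If only late induction proves acceptable, the report will state that small or slowly developing costs could have gone undetected.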